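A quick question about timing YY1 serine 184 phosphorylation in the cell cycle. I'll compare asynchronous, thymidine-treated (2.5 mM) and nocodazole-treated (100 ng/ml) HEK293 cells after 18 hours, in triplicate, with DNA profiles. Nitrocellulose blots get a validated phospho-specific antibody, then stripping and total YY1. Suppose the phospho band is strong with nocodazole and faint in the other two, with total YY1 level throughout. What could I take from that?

The natural reading is that serine 184 phosphorylation rises around mitosis. Total YY1 is level, so the modified fraction has gone up, and provided the DNA profiles show the expected arrests, it's high in the 4N population and low at G1/S.

Could nocodazole itself be creating the signal? That would need a kinase responding to microtubule loss or prolonged arrest at a site that normal mitosis leaves alone. It's possible, but nocodazole holds cells in prometaphase with the usual mitotic kinases active, which is a much simpler explanation. Eighteen hours of thymidine is stressful too and leaves the band faint, which argues against a general stress response, though not a spindle-specific one. And a faint asynchronous band fits with only a few percent of those cells being mitotic. The long hold could exaggerate the intensity, but that wouldn't change the phase you assign.

So I'd keep the straightforward reading: serine 184 phosphorylation is low at G1/S and strongly enriched in mitotically arrested cells, which is good evidence for a G2/M modification.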